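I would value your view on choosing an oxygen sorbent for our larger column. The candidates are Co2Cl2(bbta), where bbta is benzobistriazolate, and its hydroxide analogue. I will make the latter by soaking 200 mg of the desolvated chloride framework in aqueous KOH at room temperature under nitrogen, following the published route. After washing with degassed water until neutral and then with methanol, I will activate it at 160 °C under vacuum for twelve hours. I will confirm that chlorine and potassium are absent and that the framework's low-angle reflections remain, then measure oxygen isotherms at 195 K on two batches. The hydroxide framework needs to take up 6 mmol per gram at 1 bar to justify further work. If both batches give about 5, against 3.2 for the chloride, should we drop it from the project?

Your target is demanding but chemically reasonable. The hydroxide framework contains about 6.5 mmol of cobalt per gram, so one oxygen molecule per metal would clear it, with physical adsorption adding a little. A result of 5 is only a sixth short, which makes it important to know whether everything you weighed was working framework.

Incomplete exchange and trapped potassium salts are covered by your elemental checks. Residual solvent could block sites, but methanol washing and twelve hours under vacuum at 160 °C make that a smaller concern. Working under nitrogen limits premature oxidation. The improvement over the chloride also suggests that the hydroxide is doing something useful, since its lower formula mass alone would raise 3.2 only to about 3.6.

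Damage during the soak is harder to dismiss. You are plunging a dry, porous solid into strong aqueous base, which can strain the crystals and convert some framework into cobalt hydroxide or other poorly ordered material, although labs differ on whether the KOH route does this appreciably. That residue need contain neither chlorine nor potassium. It could also be nearly invisible by diffraction, while the surviving crystals still supply your low-angle reflections. Both checks would pass, and the balance would count the residue as sorbent.

Suppose a fifth of the powder were inactive. A measured 5 mmol per gram would then mean about 6.25 for the intact framework, and you would be rejecting a material that meets your requirement. Two agreeing batches would not protect you, because the same treatment can cause the same damage twice. I cannot tell you that this has happened, but a modest amount would reverse your decision.

So I would not drop it on that result. Measure nitrogen adsorption at 77 K on freshly activated material, and compare its pore volume with the chloride's and with that calculated from the structure. A substantial deficit would justify trying a gentler exchange on framework that has never been dried. If the porosity is all there and oxygen uptake is still 5, you can drop it with reasonable confidence.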